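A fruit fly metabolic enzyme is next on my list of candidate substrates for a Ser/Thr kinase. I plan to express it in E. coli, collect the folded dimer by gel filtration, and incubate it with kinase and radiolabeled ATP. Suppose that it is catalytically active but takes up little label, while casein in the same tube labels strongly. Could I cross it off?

The obvious objection is a failed reaction, which the casein would rule out.

What bothers me is that I'm measuring only an increment. Where a system has already supplied something to itself, my contribution looks small. Neuron-like cells engineered with a dopamine receptor grow processes unprompted, probably because they release dopamine, and this can obscure an added drug's effect.

In my case bacterial kinases get the first turn. Sites that they fill with unlabeled phosphate can't accept label, so I could reject a true substrate, with a perfectly clean background on the film.

Proteins without kinase domains can apparently come out of E. coli with enough Ser/Thr phosphate to sustain activity. That rests on a plant ligase, so I need to test my enzyme. I'll give it lambda phosphatase with 1 mM MnCl₂ for two hours at 30°C, run a mock, and repurify both before labeling. I'll also compare phospho-blots and activity for as-purified, stripped and rephosphorylated protein. If occupied sites are the trouble, stripped enzyme should label better than the mock.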